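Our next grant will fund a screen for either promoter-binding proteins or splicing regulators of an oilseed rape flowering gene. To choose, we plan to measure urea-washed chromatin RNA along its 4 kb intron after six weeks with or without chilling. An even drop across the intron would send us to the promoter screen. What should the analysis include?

Include total RNA from those same plants, since an even drop on chromatin can conceal faster splicing in a chilled plant intron.

Start with unchilled total RNA, standardized to genomic DNA. Signal fading toward the 3' end implies that lariat degradation (kd) exceeds elongation (v). With both unchanged, a chilled/unchilled total ratio growing toward that end points to slower splicing.

Then model both preparations' ratios together using S(x) = F[(L − x)/v + 1/ks + fx/kd], with position x, intron length L and lariat fraction f (1 in total RNA, fitted in chromatin). Pick the screen after comparing the changes in initiation (F) and splicing (ks).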